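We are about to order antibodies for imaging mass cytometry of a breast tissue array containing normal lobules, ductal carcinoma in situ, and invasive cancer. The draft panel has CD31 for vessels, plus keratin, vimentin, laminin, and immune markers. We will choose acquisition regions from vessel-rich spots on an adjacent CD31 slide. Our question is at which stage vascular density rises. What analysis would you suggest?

A quick CD31 count could present a change of marker as vessel growth. Normal lobular capillaries are often visible with CD36 but not CD31, invasive cancers mostly show the reverse, and in situ lesions have both patterns. Your baseline might be as much as threefold too low, although that size is extrapolated. Von Willebrand factor tends to miss the same capillaries.

The essential change is to add CD36. Choose regions by anatomy, since CD31 hotspots can bypass capillary beds, and keep intralobular, interlobular, and tumor stroma separate.

Pilot the pair by fluorescence, looking for laminin sheaths, single-file red cells, and connections to CD31-positive vessels in CD36-only structures. Discard adipocytes by shape, use vimentin to help reject plasma cells, and merge pericytes with their vessels.

For each stage, calculate (CD36-only + CD31-only + double-positive vessels) / area, and give each class's share.

Not every laboratory finds this pattern, and detection depends on the instrument. Titrate CD31 on lobular capillaries on your platform, then see whether the stage differences survive plausible threshold changes.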